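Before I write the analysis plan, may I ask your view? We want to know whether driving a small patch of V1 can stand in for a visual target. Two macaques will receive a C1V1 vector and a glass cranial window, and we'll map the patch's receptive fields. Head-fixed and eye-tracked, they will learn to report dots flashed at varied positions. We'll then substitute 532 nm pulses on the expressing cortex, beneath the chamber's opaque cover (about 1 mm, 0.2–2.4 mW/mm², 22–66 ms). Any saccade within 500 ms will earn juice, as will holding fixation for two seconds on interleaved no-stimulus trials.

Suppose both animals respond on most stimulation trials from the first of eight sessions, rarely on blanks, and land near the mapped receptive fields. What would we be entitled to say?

The most informative part of that outcome is where the eyes land. Because any saccade earns juice, an animal could succeed by noticing an incidental cue, such as stray green light or a shutter click. That could explain responding on stimulation trials and withholding on blanks, but it would also have to specify the mapped location. The opaque cover limits leakage, diffuse light through tissue carries little positional information, and training at varied positions gives no reason to favour that spot. Nor does the reward rule teach it. Accurate landings from the first session in both animals make this explanation unlikely.

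Heating could in principle activate the right patch without the opsin. However, your strongest pulse delivers only about 2 mW for 66 ms, or 0.13 mJ, which I estimate would warm the tissue by roughly a tenth of a degree. That is a poor candidate for driving reliable saccades. Illuminating non-expressing cortex would be a useful confirmation.

You would be entitled to say that optogenetic activation of a small V1 patch can stand in for a visual target in this task, producing a detectable, spatially specific signal that the animals use with little or no additional training. Build the analysis around response rates against blanks, endpoint distance from the receptive field compared with real dots, and the earliest trials, reported for each animal. A phosphene is the natural interpretation, although saccades alone cannot establish what was experienced or whether it resembled the dot.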